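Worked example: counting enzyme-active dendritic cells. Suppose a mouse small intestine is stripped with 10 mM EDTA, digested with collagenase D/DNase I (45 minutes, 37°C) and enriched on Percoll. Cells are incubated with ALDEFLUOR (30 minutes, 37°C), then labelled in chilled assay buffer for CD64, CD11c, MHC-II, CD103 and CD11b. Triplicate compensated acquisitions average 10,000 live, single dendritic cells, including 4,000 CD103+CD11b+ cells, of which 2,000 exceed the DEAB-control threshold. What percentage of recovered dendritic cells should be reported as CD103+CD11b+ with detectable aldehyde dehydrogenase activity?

If my number turned out wrong despite a clean DEAB control and agreeing triplicates, where would I look? I'd first suspect that fluorescent product escaped during antibody labelling. DEAB sets the background, so it cannot reveal positive cells that have faded. However, labelling here takes place in chilled assay buffer, where both the cold and the efflux inhibitors retain the product. Enough leakage to push many cells below threshold is unlikely.

Going further back, I'd wonder whether EDTA stripping, digestion or Percoll had favoured one subset. Repeated acquisitions would all share that bias. It could matter if I were describing the intact intestine, but the question concerns recovered cells, so it doesn't alter this calculation. Macrophages could also inflate my denominator, since they share CD11c and MHC-II, but CD64 is in the panel to exclude them.

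That leaves the arithmetic. I have 2,000 CD103+CD11b+ cells above threshold among 10,000 dendritic cells, so I'd report 20% of recovered live, single dendritic cells as CD103+CD11b+ with detectable aldehyde dehydrogenase activity. That corresponds to 50% of the CD103+CD11b+ subset.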